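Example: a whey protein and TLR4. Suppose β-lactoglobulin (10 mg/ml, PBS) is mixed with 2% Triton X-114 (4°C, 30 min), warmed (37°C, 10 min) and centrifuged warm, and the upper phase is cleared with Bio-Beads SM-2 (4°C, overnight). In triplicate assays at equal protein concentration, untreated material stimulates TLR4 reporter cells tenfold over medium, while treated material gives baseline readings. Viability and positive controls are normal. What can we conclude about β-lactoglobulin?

I'll follow the protein and anything travelling with it. Whey protein preparations often carry lipopolysaccharide, and traces are enough to stimulate TLR4. In the cold, Triton X-114 takes it into micelles, which separate on warming and spin down. Water-soluble β-lactoglobulin stays mostly in the upper phase. Some will be lost to the detergent and beads, but testing at equal protein concentration corrects for that. Fatty acids carried in its binding pocket could also be extracted, so the treatment doesn't strictly identify what was removed.

Could the protein arrive damaged, having lost an activity of its own? To take a tenfold response to baseline, nearly all the active protein would have to be altered and stay that way. That seems unlikely for a compact, disulfide-stabilised protein exposed to a mild nonionic detergent at neutral pH and no more than 37°C. The beads mainly take up small hydrophobic molecules, and any protein stuck to them is discarded.

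Then I follow the detergent. A little remains in the upper phase and could harm the cells or suppress their response. Overnight Bio-Beads treatment is well suited to removing it, and dilution into medium lowers it further. Normal viability argues against toxic carryover, and the positive controls show that the reporter works. Complete suppression by a harmless residue is unlikely, though spiking a low dose of lipopolysaccharide into the treated protein would test it directly, if the controls weren't already run that way.

I conclude that β-lactoglobulin itself does not detectably activate TLR4 in these cells at the concentration tested. The original signal came from a detergent-extractable contaminant, most probably lipopolysaccharide. Measuring endotoxin before and after treatment would support that identification.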